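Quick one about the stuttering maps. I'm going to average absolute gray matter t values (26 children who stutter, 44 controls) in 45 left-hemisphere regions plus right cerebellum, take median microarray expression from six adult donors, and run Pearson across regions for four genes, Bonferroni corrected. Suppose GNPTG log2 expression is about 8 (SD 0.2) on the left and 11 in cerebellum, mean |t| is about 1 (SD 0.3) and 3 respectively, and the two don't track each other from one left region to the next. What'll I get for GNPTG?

The thing to look at is where the cerebellum sits relative to everything else. It is 15 left-hemisphere standard deviations above the rest in expression and nearly 7 above in |t|. Pearson weights points by their distance from the means, so that one region can outweigh the other 45.

We can work it out from your numbers. The left regions contribute sums of squares of about 1.76 for expression and 3.96 for |t|, with a cross-product near zero. The cerebellum, offset by 3 and 2, adds about 8.80 and 3.91 to those sums and 5.87 to the cross-product. That gives r = 5.87/√(10.56 × 7.87), or about 0.64.

The processing steps could also treat that region differently. Extraction and array normalization act on tissue packed with granule cells, whose RNA composition differs greatly from cortex. Segmentation and smoothing mix its thin folia with white matter and fluid. Taking the donor median preserves any offset the donors share, and taking absolute t turns a systematic imaging difference in either direction into a high value. I can't tell how much these contribute, but even perfectly accurate cerebellar values would leave the correlation resting on one point. Bonferroni offers no protection, since it only accounts for testing four genes.

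You'll get r of about 0.64, with t around 5.6 on 44 degrees of freedom and a nominal p of roughly 10⁻⁶, comfortably passing your 0.0125 threshold. It will be a misleading hit produced entirely by the cerebellum, and any gene with a similar cerebellar offset would do the same. Drop that region and r falls to about zero, while Spearman across all 46 should be only around 0.06. I'd show the scatterplot, make the 45 left regions the main analysis and report the cerebellum separately. These numbers give no evidence that GNPTG expression tracks the stuttering differences across the left hemisphere.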